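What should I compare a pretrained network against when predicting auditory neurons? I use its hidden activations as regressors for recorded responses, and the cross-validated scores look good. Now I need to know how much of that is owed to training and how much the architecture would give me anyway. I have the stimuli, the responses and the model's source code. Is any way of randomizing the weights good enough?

The way you randomize can change the answer. Use the architecture's own default initializer, with several seeds and the same fixed preprocessing. Leave the checkpoint unloaded, including its normalization statistics.

The tempting alternative is to permute the pretrained values. Those are typically larger than initial values, and in random positions they can wipe out stimulus information that default weights would transmit. Your control sinks, and training gets the credit. This has had little direct testing across architectures, so run both if you are curious. If they tie, the choice is harmless for your data.

To verify the control, feed the network's input directly into your regression with the same lags. The first untrained layers should land near that score. If they are much worse, check whether units are silent or stuck at their limits.

Your estimate is then score(trained) − score(default initialization). Publish it with a spectrogram baseline picked on validation data, including log-mel and cochleagram candidates. An untrained waveform model can legitimately lose to that baseline, which is why you verify it against its own input.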